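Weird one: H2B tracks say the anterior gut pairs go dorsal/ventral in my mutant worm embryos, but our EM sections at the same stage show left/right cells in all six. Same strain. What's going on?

My best bet is that the rings failed to rotate. Nuclei can sit dorsal and ventral while their cells are still left/right, so H2B can make even a nearly complete twist defect look minor. Trust the EM cell boundaries, and check nuclear height within each pair, using neighboring sections where needed.

Next most likely is an axis error. Embryos roll onto their sides around bean to comma stage, so axes assigned early in a movie can turn left/right into apparent dorsal/ventral. If the posterior pairs turn at the same moment, suspect this, and reassign the axes at each time point using the seam cell rows.

The methods could also be catching different rings or slightly different ages. Rings int2 to int4 normally rotate around early elongation, and int1 divides dorsoventrally to make four cells, so either can give you dorsal/ventral tracks in wild type. Count rings back from the pharyngeal valve, match embryos by body shape, and run wild type through the same tracking.

Finally, six embryos could miss a minority that do rotate. That would happen about 12% of the time if 30% rotate, but under 2% of the time if most do.

To settle it, cross in gut and general membrane markers in different colors and image about 20 mutants and 20 controls from before rotation, around 320 minutes, to 1.5-fold. Take 0.5 µm steps about every eight minutes, mount without compression in case squashing contributes, and reslice across each ring. Score at about 395 to 440 minutes, taking the midlines from the ventral neurons and the hypodermis between the dorsal muscle quadrants.

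A ring has rotated when both boundaries between its cells have moved the same way, leaving one cell dorsal and one ventral. Boundaries still near the midlines mean it hasn't, wherever the nuclei lie. Track which cell began on the right, since normal rotation is clockwise viewed from the anterior and a mutant int2 can turn backwards.

If the cross would take too long, stain for a basolateral protein such as LET-413 with DAPI. AJM-1 alone won't give you the full cell outlines.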